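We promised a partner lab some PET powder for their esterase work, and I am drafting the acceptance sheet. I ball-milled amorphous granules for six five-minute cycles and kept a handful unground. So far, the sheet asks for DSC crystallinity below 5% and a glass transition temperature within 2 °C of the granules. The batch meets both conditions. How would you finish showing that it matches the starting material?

Add limits for the mobile and rigid amorphous fractions, MAF and RAF. Your batch could meet both existing conditions even if milling had turned easily hydrolyzed MAF into resistant RAF. That change shrinks the heat-capacity jump at the glass transition, ΔCp, because RAF contributes nothing to it.

Measure the jump between baselines extended to the transition midpoint, using triplicate, calibrated first scans of granules and powder. With crystallinity Xc expressed as a fraction, MAF = ΔCp/(0.405 J/(g·K)) and RAF = 1 − Xc − MAF. Ship only if all three agree with the granules within measurement uncertainty.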